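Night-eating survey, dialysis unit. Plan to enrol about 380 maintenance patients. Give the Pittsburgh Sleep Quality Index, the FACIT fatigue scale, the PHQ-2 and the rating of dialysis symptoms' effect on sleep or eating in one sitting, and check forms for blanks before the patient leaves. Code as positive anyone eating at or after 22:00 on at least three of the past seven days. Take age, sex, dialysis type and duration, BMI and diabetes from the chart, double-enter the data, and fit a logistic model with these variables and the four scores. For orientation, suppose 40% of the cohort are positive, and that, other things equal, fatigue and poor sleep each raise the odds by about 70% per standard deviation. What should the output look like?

Let's see what logistic regression needs from these patients. It needs enough outcomes, and about 152 positives for ten or so coefficients is comfortable. It also needs each predictor to vary somewhat independently of the others. These questionnaires were largely developed outside dialysis, where patients' shared burden of illness might make sleep, fatigue, mood and symptom scores move together.

How much overlap would hurt? We would struggle if the other predictors explained 80 to 90% of a score's variance. Correlations of roughly 0.3 to 0.6 are more plausible, since the scales measure related but distinct things. That suggests variance inflation factors around 1.3 to 2, widening standard errors by about 15 to 40%.

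With no overlap, our standard error per standard deviation is roughly 1 divided by the square root of 380 × 0.4 × 0.6, or 0.105. Allowing for overlap and the effects themselves, we get about 0.14 to 0.15. The true coefficient is ln(1.7), or 0.53, which is around three and a half standard errors from zero.

So we should expect a stable model with both fatigue and poor sleep near an odds ratio of 1.7 per standard deviation, and 95% intervals of roughly 1.3 to 2.3. Both will usually be significant, though we probably cannot rank them. Because higher FACIT scores mean less fatigue, its result will appear as about 0.59 (0.44 to 0.79) unless we reverse it. Mood and symptom scores may sit near 1 if they add little independently, even if each looks associated on its own.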